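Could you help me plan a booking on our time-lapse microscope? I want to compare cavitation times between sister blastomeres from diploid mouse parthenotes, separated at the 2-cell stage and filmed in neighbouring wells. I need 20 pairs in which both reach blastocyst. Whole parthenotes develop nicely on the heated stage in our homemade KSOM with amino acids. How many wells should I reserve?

Hold the booking until you have filmed some halves. KSOM(aa) can support whole parthenotes, and even separated fertilized blastomeres, while most separated parthenote pairs fail. Try SAGE 1-Step first, alongside another commercial single-step human IVF medium such as G-TL. Divide each activation batch between them, aiming for roughly 25 pairs apiece. Find the proportion in which both sisters become blastocysts, and divide 20 by its lower confidence bound. Reserve two wells per pair, plus spares for lost recordings. Evidence across culture systems is thin, so run this test on your microscope.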